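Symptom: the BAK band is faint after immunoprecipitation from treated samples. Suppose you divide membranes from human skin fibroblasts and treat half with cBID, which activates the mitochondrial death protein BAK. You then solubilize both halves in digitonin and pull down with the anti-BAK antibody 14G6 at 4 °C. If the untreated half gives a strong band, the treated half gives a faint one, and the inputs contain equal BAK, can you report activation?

Interpretation: yes, this is the expected pattern. The antibody recognizes human BAK in its resting state and stops recognizing it after activation. As cBID converts the protein, less of it can be captured, although the total amount stays the same.

Cold incubation is a concern when 14G6 is used against mouse BAK. In fibroblast membranes, the mouse protein is bound poorly on ice and needs 30 °C for efficient binding, so a faint band from mouse material could not be taken at face value. Your fibroblasts are human, and 14G6 binds resting human BAK in the cold. The strong untreated band also shows that capture works in this buffer at this temperature. Both halves go through the same pull-down, and the equal inputs exclude a simple shortage of protein in the treated half.

Action: leave the immunoprecipitation at 4 °C. Divide each captured band by its input, express the treated value as a fraction of the untreated one, and report the decrease as BAK activation.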